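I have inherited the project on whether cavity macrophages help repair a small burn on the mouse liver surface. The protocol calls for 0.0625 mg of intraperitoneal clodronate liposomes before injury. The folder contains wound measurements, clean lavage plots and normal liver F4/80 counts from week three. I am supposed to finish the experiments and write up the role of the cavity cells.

I need to know whether the original Kupffer cells survived. Even this dose reaches the blood and kills most of them, and their replacements also express F4/80. I will compare treated and control liver, omentum and lavage at 24 hours, injury and endpoint. Among F4/80-high, CD11b-intermediate liver cells, normal numbers with proportionally fewer TIM4-positive cells will indicate replacement. Whether that changes healing is unsettled, so I will test rescue with purified congenic cavity macrophages. Until then, I can only claim an effect of depletion in several tissues.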